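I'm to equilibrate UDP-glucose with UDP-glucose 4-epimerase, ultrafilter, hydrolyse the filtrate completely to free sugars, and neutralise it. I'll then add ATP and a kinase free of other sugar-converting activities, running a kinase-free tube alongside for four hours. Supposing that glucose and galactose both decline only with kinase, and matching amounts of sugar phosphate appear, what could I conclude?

Most people would worry about sugars decomposing, but the kinase-free tube accounts for that.

What catches my eye is the reliance on an activity being gone when it may merely be scarce. Gene edits meant to abolish a protein can leave some, probably because translation starts further along. Similarly, epimerase can persist after filtration and keep converting an ignored isomer into the consumed one, so that both seem to be substrates.

For that, though, it needs isomers it can act on. This epimerase works on UDP-linked sugars, and my kinase will be given free ones. Any trace surviving both filtration and hydrolysis would have negligible activity on free galactose or glucose, and the pair won't interconvert unaided.

I can therefore read the result in the ordinary way. I'll run the assay as written, and if both losses are matched by product, report that the kinase accepts both sugars.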